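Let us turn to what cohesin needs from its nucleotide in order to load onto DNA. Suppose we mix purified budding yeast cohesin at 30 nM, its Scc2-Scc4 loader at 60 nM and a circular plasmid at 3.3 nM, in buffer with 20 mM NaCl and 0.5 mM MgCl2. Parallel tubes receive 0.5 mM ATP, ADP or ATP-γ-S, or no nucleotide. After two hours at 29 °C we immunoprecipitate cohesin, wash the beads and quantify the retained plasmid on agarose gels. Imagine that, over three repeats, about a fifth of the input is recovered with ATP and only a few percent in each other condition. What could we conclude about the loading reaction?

Let's start with what the gel measures, which is plasmid that stays with cohesin through the washes. That could be DNA inside the ring or DNA stuck to cohesin or its loader, which is easy at 20 mM NaCl. But simple sticking should also occur without nucleotide, so it probably accounts for our few percent rather than the ATP-dependent excess. To call that excess topological, we would want it to survive high salt and be released by linearization.

Now we are tempted to say that ATP works, ATP-γ-S fails, and so loading needs hydrolysis. What would we see if hydrolysis were unnecessary? Binding would have to bring the two Smc heads together in the right geometry, and their composite sites grip the very γ-phosphate that we have altered with sulfur. If ATP-γ-S supports that engagement poorly, we get exactly these results. The analogue would only have to fail at this one step, which is quite plausible for an ABC-type ATPase. Our ADP tube cannot help, because it lacks the γ-phosphate altogether.

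So we can conclude that stable DNA association is strongly stimulated by ATP and that ADP and ATP-γ-S do not substitute. We cannot conclude that hydrolysis is required, since the ATP-bound state may suffice. We should try ADP with beryllium fluoride, a different mimic of that state, and hydrolysis-impaired Walker B cohesin with ATP, while checking head engagement with ATP-γ-S. If either supports salt-resistant, topological loading, binding is enough and the ATP-γ-S result reflects the analogue.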